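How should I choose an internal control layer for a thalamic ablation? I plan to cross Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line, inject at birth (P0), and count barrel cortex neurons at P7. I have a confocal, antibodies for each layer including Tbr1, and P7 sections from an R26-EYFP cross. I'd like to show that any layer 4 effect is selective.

Best answer. Your evidence about which cells are targeted comes from a different stage than your treatment. Whenever a selection rule moves to a new biological state, it may catch additional cells. In sepsis, for example, beads against the granulocyte marker CD66b can also capture monocytic cells that carry only a little of it.

Your weakly positive extras are in layer 6. The P7 sections would recommend it as untouched, but it is faintly labelled at P0, and you should expect to lose about half of its Tbr1-positive neurons, probably through direct killing. Normalising to it could hide your layer 4 deficit entirely.

Don't infer survival from an endpoint reporter, however permanent the recombination. Cut P0 reporter brains and choose layers unlabelled then, which for this driver means 2/3 and 5. Compare every layer with toxin-treated Cre-negative littermates. Stain for dying cells daily as well, because deep-layer death stays modest through P4, surges at P5–P6 and is near baseline by P7.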